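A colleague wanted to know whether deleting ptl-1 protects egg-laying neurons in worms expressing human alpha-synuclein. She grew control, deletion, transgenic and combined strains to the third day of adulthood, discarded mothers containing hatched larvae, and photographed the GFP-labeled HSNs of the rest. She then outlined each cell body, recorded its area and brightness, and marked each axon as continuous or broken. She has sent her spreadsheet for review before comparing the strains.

These measurements cannot yet establish protection. Losing ptl-1 by itself makes the soma look bigger and dimmer without causing more internal hatching. Also, a continuous axon can still be abnormal. In APOE4 worms, bends that pass for guidance errors become more frequent in adults and follow both egg-laying failure and its rescue.

Discarding mothers removed the worst affected, so she should repeat the imaging with every group on FUdR from mid-to-late L4. After learning the normal routes from controls, she should inspect the stretch from soma to vulval muscles for additional right-angle turns, unusual 45° runs or forward hooks. The proportion of axons with any of these can be compared by chi-squared test. Beading, blebbing and absence deserve a separate blind count, with missing somas checked under Nomarski optics.

Carrying these criteria over to alpha-synuclein requires fresh validation. Both scores should order her strains as internal hatching does in untreated siblings, with the deletion alone near control. Images at L4 and day 1 will show whether the bends predate adulthood.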